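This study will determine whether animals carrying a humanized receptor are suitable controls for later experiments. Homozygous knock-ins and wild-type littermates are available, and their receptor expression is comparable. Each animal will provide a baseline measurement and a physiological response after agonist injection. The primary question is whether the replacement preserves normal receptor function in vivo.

Conventional validation uses one strong dose, at which even a natural agonist can elicit full responses from a less sensitive receptor. We will instead pilot the host's own agonist in three- to fivefold steps, selecting the lowest dose reliably effective in wild types. Both genotypes will receive vehicle, this dose, and fivefold more. The primary test will be the genotype-by-dose interaction on baseline-normalized responses. Impairment restricted to the lower dose will indicate reduced sensitivity. If both doses produce maximal responses throughout, we will test lower ones before claiming equivalence.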